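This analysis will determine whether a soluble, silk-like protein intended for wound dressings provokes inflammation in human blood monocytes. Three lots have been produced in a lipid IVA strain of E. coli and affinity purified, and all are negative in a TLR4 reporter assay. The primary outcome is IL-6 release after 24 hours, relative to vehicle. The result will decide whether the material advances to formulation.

Monocyte responses to such lots can reflect bacterial contaminants that TLR4 assays miss but polymyxin B resin can substantially deplete. Every lot will therefore receive 8 hours of room-temperature mixing with 200 µl of washed resin per milligram. Because effectiveness is unproven for this material, we will compare treated and untreated dilutions, matched for protein, on THP-1 NF-κB reporters engineered with TLR4, MD2 and CD14. Lines with little CD14 may underreport contamination despite strong lipopeptide responses. IL-6 analysis will use treated lots, with an identically handled empty-vector control to gauge remaining background.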